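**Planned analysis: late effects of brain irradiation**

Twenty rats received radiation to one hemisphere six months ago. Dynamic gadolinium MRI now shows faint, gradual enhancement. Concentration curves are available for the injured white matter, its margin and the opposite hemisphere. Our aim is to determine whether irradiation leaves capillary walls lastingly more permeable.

Irradiation can thin out and dilate vessels, altering the surface area that, multiplied by permeability, gives the Patlak slope. We will therefore report plasma volume (vp) for every region and estimate slope contrasts twice, including and omitting vp, with rat as the repeated-measures unit. Reports of vp in lesions and margins point both ways, so we will examine its direction first.

Dilated vessels enclose more plasma per unit wall, so adjustment may mask true damage. A contrast that disappears will be recorded as unresolved, and one that persists as suggestive of increased permeability.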